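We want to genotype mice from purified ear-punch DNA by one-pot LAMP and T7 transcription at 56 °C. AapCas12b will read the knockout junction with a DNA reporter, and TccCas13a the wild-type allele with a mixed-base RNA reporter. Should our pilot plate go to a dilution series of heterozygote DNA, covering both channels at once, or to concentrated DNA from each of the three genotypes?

Your calls depend on one readout staying silent while the other enzyme works right beside it. Enzymes often act beyond their nominal substrates, and a sample containing both targets conceals this, because every signal is expected anyway.

Once triggered by the knockout allele, AapCas12b can cut the mixed-base reporter too. Homozygous knockouts would then score as heterozygotes, and you might even decide that the knockout is lethal. The interference appears in some labs' hands and not others', so find out about yours.

Choose the three genotypes, and compare the homozygous knockout's RNA channel with a blank. If it's flat, carry on. If it lights, even without Cas13a, TccCas13a is usable only for an internal control. Read wild type with HheCas13a and 1 µM poly(U), which AapCas12b spares, after confirming a workable one-pot signal through primer and guide screening.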